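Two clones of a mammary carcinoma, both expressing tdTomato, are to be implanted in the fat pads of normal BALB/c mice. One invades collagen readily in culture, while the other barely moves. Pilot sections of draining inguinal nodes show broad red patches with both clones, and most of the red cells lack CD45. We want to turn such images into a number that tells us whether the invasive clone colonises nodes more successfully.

Start with how red protein reaches a node. Some arrives in living tumour cells, giving area T. Some is eaten by sinus macrophages, giving M. Some is retained on follicular dendritic cells (FDCs), apparently bound to antibody, giving F. The observed area is therefore roughly T + M + F.

Only T requires metastasis. F can be large and similar for both clones, so the measured ratio, (T₁ + M₁ + F₁) / (T₂ + M₂ + F₂), is drawn towards one. Rejecting CD45-positive cells addresses M but leaves F, because FDCs are stromal. Demanding clusters also leaves F, because they form networks. Tumour-naive controls have no F to subtract.

It follows that F must be identified by its anatomy, and the procedure is built around that need.

1. Because T depends on primary growth too, harvest at matched tumour sizes, noting weights and elapsed days.
2. Because deposits are focal, cryosection fixed nodes at no fewer than three separated levels, and throughout when seeking small ones.
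3. To locate F, combine native tdTomato and DAPI with CD21/35 for FDCs and IgD for follicles. To locate M and the lymphatics, stain adjacent sections for CD169 and LYVE-1.
4. Remove reticular signal along CD21/35-bright networks and puncta within macrophages.
5. Obtain T by blinded scoring of whole, nucleated, reporter-filled cells lacking these markers, using confocal stacks near follicles. Podoplanin cannot serve for exclusion, since metastatic cells may acquire it.
6. Classify each mouse with a preset cutoff, and compute percentage burden as 100 × summed T / summed node area.

The argument has experimental support from only one model, so test its predictions. Measured separately, F should be present even with a poorly metastatic clone. Any positive call confined to follicles deserves another look. Enlargement and germinal centres can arise when T is zero, so neither proves colonisation.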